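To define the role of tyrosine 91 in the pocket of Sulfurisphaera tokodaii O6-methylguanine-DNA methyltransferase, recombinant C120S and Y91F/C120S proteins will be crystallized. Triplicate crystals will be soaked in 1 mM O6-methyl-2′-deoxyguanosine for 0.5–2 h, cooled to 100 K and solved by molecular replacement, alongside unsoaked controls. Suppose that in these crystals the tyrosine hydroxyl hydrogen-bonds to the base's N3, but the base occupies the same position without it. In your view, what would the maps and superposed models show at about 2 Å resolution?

Both proteins lack the cysteine nucleophile, so the nucleoside should remain methylated, and 2 Å data are sufficient to place a purine and reveal the loss of an ordered hydroxyl. Might a free nucleoside sit differently from a base in DNA? These enzymes flip the damaged base out of the duplex into a snug pocket, whose contacts largely set its orientation. The missing strand should mainly free the sugar, and both variants receive the same ligand, so the comparison stands.

Omit maps from both sets of soaked crystals should therefore show the intact ligand, with its methyl group near Ser120 and perhaps weaker sugar density, while unsoaked pockets contain only solvent. In C120S, the Tyr91 oxygen will lie roughly 2.7–3.1 Å from N3, with the hydrogen bond inferred from geometry. In Y91F/C120S, density will end at the phenyl ring, and modelling tyrosine there would produce a negative difference peak. The superposed bases will coincide within coordinate error, roughly 0.2–0.3 Å, showing that the hydroxyl contacts N3 but is unnecessary for positioning the base.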